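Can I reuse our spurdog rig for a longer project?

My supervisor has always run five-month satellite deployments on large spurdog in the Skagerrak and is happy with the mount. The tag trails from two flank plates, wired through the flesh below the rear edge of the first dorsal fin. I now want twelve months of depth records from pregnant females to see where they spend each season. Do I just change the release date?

**Best answer:** No, change the position too. Wires held only by muscle can gradually cut free, so a mount that survives five months may drop off around month six or seven. Shift both plates headward and pass the front wire through the cartilaginous base of the first dorsal spine, leaving the rear wire in muscle. Miss the hard spine and the vertebral column, and confirm the route on a similar-sized carcass beforehand. Field experience is still slim, so look for displaced wires on any shark you catch again.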